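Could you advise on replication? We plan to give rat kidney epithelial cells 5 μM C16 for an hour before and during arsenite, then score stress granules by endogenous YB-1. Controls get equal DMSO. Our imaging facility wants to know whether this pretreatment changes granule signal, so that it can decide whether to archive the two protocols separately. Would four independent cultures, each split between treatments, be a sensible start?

Solvent effects are the usual worry, but your matched DMSO covers them.

Your design resembles one that often misleads, in which a drug's whole effect is credited to its named target. C16 can nearly eliminate granules with eIF2α phosphorylation intact, possibly because it shifts nuclear RNA-binding proteins such as HuR into the cytoplasm. That produces an error when someone reads the loss as evidence about PKR.

You are asking only whether the protocols give different granule signals. The shift may well occur, but whatever it contributes belongs in that difference.

Go ahead with four cultures. Average the cells within each treatment, treat each culture as one paired replicate, and report the C16 effect with its confidence interval.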